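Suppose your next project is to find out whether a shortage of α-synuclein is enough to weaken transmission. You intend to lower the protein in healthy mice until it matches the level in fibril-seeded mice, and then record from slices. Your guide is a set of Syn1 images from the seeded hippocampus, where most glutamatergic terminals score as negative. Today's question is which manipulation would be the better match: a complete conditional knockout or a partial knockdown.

Those images seem to argue for the knockout, but they cannot settle the choice. Syn1 needs access to residues 91–99, which aggregation may obstruct. A terminal can also score negative just by slipping under your threshold. You could spend a year modeling an absence that never occurred.

So establish the target first. Take neighboring sections from each seeded and control brain, and pair the terminal marker with Syn1 on one set and with an antibody to residues 130–140 on the other. Select terminals by the marker, subtract background, and average by animal. Work out 100 × (1 − seeded mean / control mean) for each stain.

If both show moderate dimming, and the C-terminal stain still finds protein in most terminals, choose partial knockdown, with doses spanning the two intensity estimates. The knockout is the closer match only if both signals approach background.

Hold that target loosely. Masking has not been proven, the C-terminus can be clipped off, and neither antibody tells you how much of the remaining protein is soluble. That takes fractionation.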